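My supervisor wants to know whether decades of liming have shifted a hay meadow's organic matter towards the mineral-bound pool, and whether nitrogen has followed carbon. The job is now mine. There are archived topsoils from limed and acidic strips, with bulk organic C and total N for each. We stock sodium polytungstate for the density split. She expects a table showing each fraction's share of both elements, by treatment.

What could fake a liming effect here? Rinsing the heavy pellets could. They come out loaded with sodium, and washing mobilises their organic matter, roughly a tenth of total carbon over three rounds. Acidic soil may lose less, so identical washing would not make the comparison fair. That pH pattern rests on little evidence, though I can check it by washing spare replicates from both strips.

For the real samples, I will draw off the liquid and dry the pellets as they are, at about 50 °C. I will record the mass with salt, grind everything, and acid-fumigate weighed subsamples in the hood if lime remains. Each share is 100 × measured concentration × salt-inclusive mass / (starting dry soil mass × bulk concentration).

Leaving salt in means the reagent must be clean. I need to analyse our powder for C and N first, and order a low-nitrogen grade if necessary. Finally, I will add up the shares. Carbon should come reasonably near 100%, and nitrogen above that would point to contamination.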